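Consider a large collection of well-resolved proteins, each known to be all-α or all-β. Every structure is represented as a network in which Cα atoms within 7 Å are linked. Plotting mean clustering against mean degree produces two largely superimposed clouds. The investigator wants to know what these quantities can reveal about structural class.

**Does the plot show that averaging loses the class information?**

It does not. A 7 Å cutoff closes triangles in helices and sheets alike, masking their difference.

**What should the investigator try next?**

She should recompute both averages across 5.0–8.5 Å, retaining backbone links, choose the best separation on training proteins, and confirm it on other families. Expect success near 5.5 Å, where triangles are mostly helical.

**Why sample closely between 5 and 6 Å?**

Coarse steps can skip the window. Separation appears below about 6 Å and collapses by 5.0 Å, where few contacts survive.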